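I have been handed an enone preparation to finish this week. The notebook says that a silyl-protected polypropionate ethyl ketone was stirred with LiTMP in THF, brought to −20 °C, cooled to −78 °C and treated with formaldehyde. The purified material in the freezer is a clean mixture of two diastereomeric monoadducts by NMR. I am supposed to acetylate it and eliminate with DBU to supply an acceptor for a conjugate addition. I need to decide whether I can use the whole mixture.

That −20 °C would worry me with most aldehydes. Enolizing a complex ethyl ketone with LiTMP above −30 °C can leave roughly a quarter of the eventual enone as Z, even with plenty of DBU. But this partner was formaldehyde, so the new alkene will end in a carbon bearing two hydrogens. It has no E or Z form, and both adducts lead to the same compound. I have no reason to remake them colder. I will acetylate everything together, eliminate as planned and check identity and purity by NMR.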